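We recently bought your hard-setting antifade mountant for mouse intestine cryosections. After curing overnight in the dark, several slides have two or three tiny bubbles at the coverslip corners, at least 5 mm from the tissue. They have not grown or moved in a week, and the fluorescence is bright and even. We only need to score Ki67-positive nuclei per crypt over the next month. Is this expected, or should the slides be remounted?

This is expected, and there is no need to remount. Hard-setting mountants shrink slightly as they cure, which often leaves a few small bubbles at the coverslip corners. Yours are stable and well away from the tissue, so they will not affect Ki67 scoring. Removing a cured coverslip would only risk tearing the sections.

Store the slides flat and dark at the temperature on the datasheet, and use the same acquisition settings across groups. If convenient, image them in the next week or two and score from the saved files, so that gradual fading cannot affect your calls on weakly positive nuclei.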